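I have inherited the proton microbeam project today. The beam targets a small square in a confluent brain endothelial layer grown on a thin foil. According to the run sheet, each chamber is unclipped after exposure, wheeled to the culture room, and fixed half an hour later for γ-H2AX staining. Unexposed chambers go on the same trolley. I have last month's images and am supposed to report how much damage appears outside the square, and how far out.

The trolley worries me. My first instinct is that sloshing would spread the signal, but that assumes diffusion limits its reach. Cells appear to regenerate it through ATP, IP3 and calcium, so √(2Dt) sets no ceiling. Mixing probably strips away the messengers sustaining that relay, lowering damage even millimetres out. Using protons does nothing to protect that layer of medium, and unexposed chambers cannot reveal the loss of a signal they never had. I will label last month's results probable underestimates.

Here is what the next run needs.

1. I will add any drugs first, then leave each chamber warm and clamped in place until fixation, with no medium change.
2. Since beam time may force us to use the trolley, I will also run wheeled chambers, fixed at the same time. Each group gets its own shams.
3. I will locate the square with radiosensitive film under the foil, checking that the protons still reach the cells. I will draw the border at two thirds of maximum intensity and confirm that a dose at the film's detection limit causes no response.
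4. For each distance bin, I will calculate 100 × positive nuclei / total nuclei and subtract the sham percentage, checking the scoring against high-magnification foci counts.
5. My bias estimate will be stationary excess minus wheeled excess at 1.5–3 mm, a band I am choosing now. I will keep absolute values alongside border-normalised profiles.
6. I will vary time and dose, since damage may peak after several hours and change little with dose.
7. I will test hemichannel or purinergic blockers. These also reach targeted cells, so I will separately electroporate impermeant calcium, IP3 or reactive oxygen inhibitors outside the square, with vehicle controls.

Support for the movement effect is slim, and dilution is an inference. Only my own paired chambers can tell me its size here.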